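A hurried reader of a freshwater gene survey might take cryptophyte algae, minus the known non-photosynthetic lineages, to be all photosynthetic. Yet other cells without chloroplasts are probably classified beside their photosynthetic relatives, so the filtered total can exaggerate a bloom and distort its timing.

Counting Ly6G-positive cells as neutrophils goes similarly wrong in the mouse's distal colon, whose lining also makes Ly6G. A drug that preserves the lining can appear to attract neutrophils. The biology differs, but each identification rule admits a population that its users hadn't considered.

**Exercise**

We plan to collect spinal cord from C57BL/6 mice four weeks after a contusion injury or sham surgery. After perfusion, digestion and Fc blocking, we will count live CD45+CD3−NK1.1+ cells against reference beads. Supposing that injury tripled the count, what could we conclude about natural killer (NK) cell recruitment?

**Solution**

Excluding CD3+ cells, like filtering the algal reads, removes only the known intruders. Microglia and macrophages remain eligible, and, like the colon's lining, they change with the condition being compared. Any NK1.1 on them could exaggerate recruitment.

Both microglia and CD45-high F4/80+ cells can carry NK1.1 in the degenerating cord of symptomatic SOD1-G93A mice, where raised microglial RNA for the marker supports true expression. Laboratories disagree about that model, and contusion needs its own test. We could report three times as many gated cells, but couldn't call them NK cells, or even innate lymphocytes.

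To decide, add CX3CR1, F4/80, NKp46 and CD49b. Remove the myeloid populations, then count CD3− cells positive for all three NK markers. Real accumulation should survive this, and should also appear in NKp46-stained sections, with spleen as the positive control.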